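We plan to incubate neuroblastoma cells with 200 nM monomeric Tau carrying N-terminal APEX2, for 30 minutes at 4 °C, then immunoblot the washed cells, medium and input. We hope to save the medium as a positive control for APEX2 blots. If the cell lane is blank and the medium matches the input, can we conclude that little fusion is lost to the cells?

**Best answer**

A negative result from one tagged construct normally calls for caution, because the tag may prevent the interaction. Some bacterial proteins, for instance, are barely delivered into host cells with a reporter on the wrong end. Your own tag placement abolishes Tau's detectable surface binding, probably by covering an N-terminal binding region.

But that misleads only when the fusion is taken to speak for native Tau. You are asking where the fusion itself ends up, and you measure that directly. Whatever keeps it off the cells, it is still in the medium. So yes, that result would show little loss. Collect the medium, freeze aliquots, and use them on your blots as planned.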